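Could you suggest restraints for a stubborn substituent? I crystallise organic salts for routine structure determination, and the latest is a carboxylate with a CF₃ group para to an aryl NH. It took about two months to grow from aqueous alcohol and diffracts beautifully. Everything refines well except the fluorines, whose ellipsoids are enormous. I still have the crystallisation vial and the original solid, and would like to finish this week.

Delete the three fluorines, refine the remainder, and see what shape returns in the difference map. Such compounds can hydrolyse from CF₃ to COOH over weeks in wet solvent, and restraints could make the wrong atoms look respectable.

A flat, two-pronged group with an angle near 123° points to carboxyl. A tripod with angles near 106°, or a continuous ring, points to CF₃.

Back that up with accurate-mass negative electrospray on the mother liquor, rinsed crystals and original solid, looking for a species 23.998 Da below the parent. The reaction is only thinly documented, so let your own sample decide.

For carboxyl, refine two oxygens freely. Bonds near 1.21 and 1.31 Å suggest an acid, while two near 1.25 Å suggest its anion. Check the proton against the map and short O···O contacts, balance the charges, and report the new compound. If fluorine is confirmed, go ahead with two restrained orientations.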